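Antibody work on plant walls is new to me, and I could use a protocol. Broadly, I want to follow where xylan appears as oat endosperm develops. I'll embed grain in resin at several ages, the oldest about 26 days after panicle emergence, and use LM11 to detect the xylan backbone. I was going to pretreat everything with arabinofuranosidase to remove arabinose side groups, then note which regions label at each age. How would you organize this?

Build the work around a comparison of that enzyme with NaOH. At about 26 days, enzyme-treated oat sections have a nearly unlabeled zone, three to four cells thick, beneath the outermost endosperm layer, called the aleurone. NaOH makes that zone label strongly and raises signal across the endosperm. Use it to map your oldest grain.

It isn't established that younger endosperm responds in the same way. If it does, the enzyme alone could make you date xylan's arrival too late. Run the following on four adjacent sections at every age.

1. Incubate them in 2 M urea for half an hour, and wash thoroughly with phosphate-buffered saline (PBS).
2. Assign two to 0.05 M NaOH for 90 minutes, one to 1 mg/mL arabinofuranosidase in PBS for 60 minutes, and one to plain PBS, all at room temperature.
3. Rinse until the pH is neutral.
4. Expose one of the NaOH pair to 1 mg/mL xylanase for 60 minutes, then rinse. This enzyme degrades xylan and serves as your specificity control.
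5. Block for half an hour in PBS containing 1% bovine serum albumin.
6. Apply LM11 in blocking buffer for an hour or more at room temperature, continuing overnight at 4 °C.
7. Wash, add a labeled secondary antibody, and capture matching regions with fixed imaging settings.

Record location only, because brightness after alkali is not a measure of content. If the xylanase control still labels, establish what the signal represents before scoring that age. If a region never labels, enter it as not detected, and reserve "absent" for a chemical result.

Then decide age by age. Where the enzyme and alkali give the same map, drop the alkali for the remaining blocks. Where alkali fills an empty region and xylanase removes that signal, report the xylan as present but masked, and process the remaining blocks with NaOH.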